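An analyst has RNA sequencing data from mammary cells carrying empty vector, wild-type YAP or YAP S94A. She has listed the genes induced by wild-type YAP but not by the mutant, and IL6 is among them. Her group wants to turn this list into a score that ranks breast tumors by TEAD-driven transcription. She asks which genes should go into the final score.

Approximate each gene's induction as T + S + U, representing contributions through TEAD, SRF and other routes. S94A weakens both named associations, so lost induction could reflect T or S. Her list may therefore include genes that TEAD actually restrains.

Isolating T requires depleting the expressed TEAD paralogs while retaining wild-type YAP. Calculate R = (YAP − vector) under depletion / (YAP − vector) under control, which ideally equals (S + U)/(T + S + U). Provided cells stay healthy and CYR61 and ANKRD1 fall, build the score from genes with R near zero.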